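Molecular biologists might reasonably expect that giving DNA longer to pair can only improve a subtraction, a method for finding sequences enriched in one sample. But prolonging its first stage drains the unpaired strands on which the next stage depends. Enrichment improves while the recoverable product dwindles, sometimes to nothing.

Yeast researchers meet a similar limit with a receptor that marks selected proteins for disposal. Producing it at full blast can remove less protein than producing it modestly, perhaps because surplus receptors hold target and disposal enzyme apart. In both, the strongest setting understates what the method can do.

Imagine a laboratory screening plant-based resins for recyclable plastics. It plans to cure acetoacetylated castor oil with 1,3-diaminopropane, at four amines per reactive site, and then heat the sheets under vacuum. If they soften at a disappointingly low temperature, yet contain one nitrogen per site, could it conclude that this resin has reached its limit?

That verdict would rest on a single, heavily driven condition, and output often turns downward before such settings are reached. Diamine feed here corresponds to pairing time or receptor supply, and softening temperature to performance. A useful resin might be discarded.

In related polyglycerol networks, excess diaminopropane lowers the glass transition, even when nitrogen content looks right. Molecules anchored at one end probably bite back on their attachment point, forming heat-resistant six-membered rings that connect nothing. For castor oil this remains a suspicion. The laboratory should compare feeds of 1.0, 1.2, 1.5, 2.5 and 4, measuring glass transition and solvent swelling. If overfeeding is responsible, sheets made near 1.0–1.2 should soften at higher temperatures and swell less.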